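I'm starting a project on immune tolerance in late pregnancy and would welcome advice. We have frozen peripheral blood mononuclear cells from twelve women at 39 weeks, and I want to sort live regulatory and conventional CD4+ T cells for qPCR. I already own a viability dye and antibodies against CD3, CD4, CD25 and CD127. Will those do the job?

Yes, they will. I would suggest adding CD26 for cells from decidua, where some Tregs express CD127 and escape the ordinary gate, though reports on that are mixed and you would need to test it. Your vials hold peripheral blood cells, so the established approach applies. From live CD3+ CD4+ singlets, collect CD25-high CD127-low cells as Tregs and CD25-low CD127-positive cells as conventional. Stain one spare thawed aliquot for FOXP3 and Helios as well, to confirm that your gate holds mostly Tregs and captures most of them, and then go ahead.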